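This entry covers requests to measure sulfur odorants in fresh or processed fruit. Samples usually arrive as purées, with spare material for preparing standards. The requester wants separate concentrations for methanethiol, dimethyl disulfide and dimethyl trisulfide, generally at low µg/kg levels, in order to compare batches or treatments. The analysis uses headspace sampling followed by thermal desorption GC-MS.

1. **Select a thin-film SPME device and one glass-jacketed PDMS stir bar.** This choice matters most. Steel-cored probes, including carbon-containing ones, can return no methanethiol peak and may overstate polysulfides, perhaps through oxidation. The film supplies area and the bar adds capacity. A second bar is unnecessary.
2. **Condition both at 230 °C under nitrogen.** Allow one hour initially and three hours between uses to clear residues.
3. **Seal 3 g of sample with internal standard in a 20 mL vial.** Suspend both devices in the headspace at a fixed depth to keep exposure consistent.
4. **Hold at 40 °C for 150 minutes without stirring.** Expect poorer recovery and precision at 30 °C. Keeping the sample still is meant to limit oxidation, but that benefit is untested.
5. **Desorb both in a single tube.** This combines their loads. Use splitless flow at 50 mL/min, with 30 °C for 1.5 minutes, a 100 °C/min ramp, and 240 °C for five minutes.
6. **Refocus on Tenax TA at −10 °C.** Heat to 240 °C for five minutes and inject splitless onto a 60 m wax column. The desorption settings are serviceable but unoptimized.
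7. **Check timing for each new matrix.** Compare 60 to 180 minutes, and stop where signal flattens or scatter increases.
8. **Calibrate in matrix.** Expect methanethiol to respond 70 to 100 times more weakly than the polysulfides. The detection limit is 3σ/S and the quantitation limit is 10σ/S, where S is the slope and σ is the standard deviation of the lowest standard's response. Confirm values under 5 µg/kg with spikes.
9. **Verify your own film and detector.** The evidence is limited, and laboratories disagree. Spike near 10 µg/kg, since high levels hide failures. Add methanethiol by itself and look for polysulfide growth, which mixed standards conceal.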